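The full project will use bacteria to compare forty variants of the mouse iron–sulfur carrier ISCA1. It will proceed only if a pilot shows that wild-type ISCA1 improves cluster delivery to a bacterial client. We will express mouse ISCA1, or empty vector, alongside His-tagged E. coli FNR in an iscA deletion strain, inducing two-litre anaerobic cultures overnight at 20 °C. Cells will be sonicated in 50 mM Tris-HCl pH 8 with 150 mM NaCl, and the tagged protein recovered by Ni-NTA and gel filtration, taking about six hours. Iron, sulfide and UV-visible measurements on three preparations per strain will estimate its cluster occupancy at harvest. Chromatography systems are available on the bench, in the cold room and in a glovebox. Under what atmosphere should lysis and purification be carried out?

I need the occupancy measured after purification to reflect occupancy at harvest, so what matters is what happens to FNR in between. Inside an anaerobic cell, the loaded protein is a dimer carrying one [4Fe-4S] cluster per subunit, and that cluster's job is to react with oxygen. Sonication in air would release it into freshly aerated buffer, where conversion to [2Fe-2S] typically takes minutes, with further loss over the following hours. Plain Tris and salt offer no protection.

Would the cold room be enough? Cooling slows the reaction, but cold buffer holds more oxygen, and six hours is very long against that chemistry. Adding DTT would not keep oxygen out. Could I accept equal damage in both strains, since this is a comparison? I don't think so, because both could fall towards zero, erasing a real benefit and cancelling the forty-variant project. Three preparations would simply repeat the bias. Iron and sulfide assays would not recover the original value either, since the columns remove released cluster components, and reconstitution would overwrite the very difference I want to measure.

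Does the glovebox introduce its own error? Cluster transfer might continue in an anaerobic lysate, but dilution and separation on the nickel column should limit it. Some cluster might be lost on the resin, but that applies under any atmosphere. Neither favours air, and there is already a chromatography system inside. The remaining weak points are oxygen reaching the cells during harvest and oxygen carried in with the liquids.

I am highly confident that lysis and both columns belong in the glovebox, under oxygen-free nitrogen or its usual nitrogen and hydrogen mixture. I would keep cultures and lysates in gas-tight vessels for any transfer or spin outside it, and deoxygenate the buffers and columns beforehand.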